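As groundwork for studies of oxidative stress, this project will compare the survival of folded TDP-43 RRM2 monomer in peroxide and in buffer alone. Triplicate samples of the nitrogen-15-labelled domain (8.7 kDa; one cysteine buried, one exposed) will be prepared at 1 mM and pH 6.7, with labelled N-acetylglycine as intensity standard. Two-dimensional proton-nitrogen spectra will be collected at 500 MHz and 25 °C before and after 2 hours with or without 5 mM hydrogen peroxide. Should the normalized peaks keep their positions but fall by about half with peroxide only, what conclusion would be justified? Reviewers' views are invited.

A peak at its original position reports protein that retains its native local environment and tumbles quickly. Unfolding moves that intensity elsewhere, while large aggregates lose it through broadening. The buffer control covers spontaneous loss, and N-acetylglycine, essentially inert to peroxide under these conditions, covers instrumental drift.

If the estimate nevertheless proved wrong, the step invisible to those controls would be the assignment of all remaining signal to monomer. The exposed cysteine could form a disulfide-linked dimer, and at about 17 kDa that would still be observable. To matter, however, it would have to be abundant, stay folded and match the monomer's positions throughout. A disulfide and a neighbouring subunit should shift or split the peaks near the linkage, and slower tumbling should broaden the rest. Unchanged positions with a general loss of intensity therefore favour surviving monomer plus poorly visible products, a route made plausible by oxidation of the buried cysteine destabilizing the fold. A minor dimer population could inflate the estimate modestly, but is unlikely to overturn it. Linewidths and the peaks around the exposed cysteine, already present in these spectra, provide the check.

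The justified conclusion is that peroxide removes roughly half of the natively folded monomer within 2 hours, while the protein survives in buffer alone. Any dimer contribution would make true survival somewhat lower. The spectra do not by themselves establish which residues were oxidized, or the size and structure of the products.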